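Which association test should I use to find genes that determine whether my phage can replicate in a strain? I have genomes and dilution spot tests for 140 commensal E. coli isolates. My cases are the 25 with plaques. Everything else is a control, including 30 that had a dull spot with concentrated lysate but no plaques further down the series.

**Best answer:** Resolve those 30 labels first. Phages can replicate without forming plaques, so your controls may include hosts, blurring any association. Infect each in exponential-phase broth at about 0.1 phage per cell, alongside a cell-free control. Titrate on your propagation strain at the start and after 24 hours, removing cells first. Count an isolate as a case if its titre reproducibly rises beyond titration error and any control change. Perhaps only a minority will, so don't relabel them all. Until then, code their phenotype as unknown.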